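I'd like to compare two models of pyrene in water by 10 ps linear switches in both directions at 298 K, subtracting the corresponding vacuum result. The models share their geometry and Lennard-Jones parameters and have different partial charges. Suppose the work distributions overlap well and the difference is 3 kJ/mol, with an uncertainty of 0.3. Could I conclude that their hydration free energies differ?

A bulky solute and a picosecond switch raise the question of whether the solvent must make an abrupt move that it has no time for. When such a molecule is grown from nothing, water stays inside too long and is ejected irreversibly. That inflates the work, and is the reason for adding enveloping distribution sampling, with negative s and a moving offset, to soft-core insertion.

That problem needs a cavity to be created, however. Your two states have the same shape and repulsive walls, so water is excluded throughout. It only has to adjust to new charges, and good overlap would show that this adjustment is adequately sampled.

So yes, you could conclude that the models differ by about 3 kJ/mol. Keep the linear path, and report the ordinary Bennett estimate with its uncertainty.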